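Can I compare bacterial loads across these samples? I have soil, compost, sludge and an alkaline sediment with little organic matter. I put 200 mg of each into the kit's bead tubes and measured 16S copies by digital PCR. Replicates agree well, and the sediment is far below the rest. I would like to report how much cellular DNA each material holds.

Your sediment was in the tube during lysis. Even at 200 mg, solids can cost more DNA than their attached cells supply. Wash cells off, settle the grains at 500×g, and pellet cells from the supernatant at 10,000×g.

Returning solids tends to help soil, compost and sludge, but can push sediment recovery below 1%. Findings differ between labs, so test each material before ranking them. Spike replicates with known amounts of whole gram-positive and gram-negative cells before washing, then lyse pellet, solids and both together. Wherever the combination recovers less than the pellet, omit the solids or extract them separately.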